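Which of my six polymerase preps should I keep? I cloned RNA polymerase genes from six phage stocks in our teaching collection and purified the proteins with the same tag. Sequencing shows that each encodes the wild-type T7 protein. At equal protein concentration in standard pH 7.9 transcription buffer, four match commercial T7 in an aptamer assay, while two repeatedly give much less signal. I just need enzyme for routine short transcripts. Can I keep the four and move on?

Yes, keep those four. Standard buffer can shortchange an unfamiliar phage polymerase whose optimum lies near pH 6.5, but your sequencing shows that all six are ordinary T7. They share one pH preference, and your buffer already suits it. The weaker tubes most likely contain less active enzyme or a contaminant such as RNase, so there is no reason to screen acidic conditions.

Rank the preps by blank-subtracted signal relative to the commercial enzyme, check that the four give a clean full-length band on a denaturing gel, and freeze aliquots.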